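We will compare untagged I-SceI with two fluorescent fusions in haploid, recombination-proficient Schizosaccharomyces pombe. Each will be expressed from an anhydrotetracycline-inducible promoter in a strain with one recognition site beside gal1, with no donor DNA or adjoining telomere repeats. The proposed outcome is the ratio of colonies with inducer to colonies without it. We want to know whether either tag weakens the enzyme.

The gal1 site lies about 50 kb from a dispensable chromosome end, and nearly every cell survives efficient cutting there. Survivors lose about 20 kb inward and join a DUF999 repeat to another copy, the likely reason for their survival. A fully active fusion and a dead one would therefore give much the same colony ratio.

The primary analysis will instead use strains with the site in the lys1 5′ UTR, 10 kb from the chromosome I centromere, where cutting greatly reduces survival. We will plate equal numbers of cells with and without 9 μM anhydrotetracycline and divide induced by uninduced counts for each independent culture. No-enzyme and no-site strains will receive the same treatment. Roughly a quarter of cells can still form colonies at lys1 with an active enzyme, so the benchmark will be untagged I-SceI, not zero survival.

Before ranking, we will calibrate survival against early cutting, measured by qPCR across the site and normalized to an uncut locus. We will call a tag harmful if its fusion reproducibly cuts and kills less than the untagged enzyme at lys1.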